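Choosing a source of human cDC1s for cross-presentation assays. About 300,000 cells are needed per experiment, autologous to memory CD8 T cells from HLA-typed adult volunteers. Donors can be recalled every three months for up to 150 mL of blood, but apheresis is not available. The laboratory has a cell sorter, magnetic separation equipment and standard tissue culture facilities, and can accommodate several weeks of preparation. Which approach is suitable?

Generate cDC1s from each donor's blood CD34+ cells on Notch ligand feeders plus human bone marrow mesenchymal stromal cells (MSCs). Direct sorting from 150 mL usually recovers only tens of thousands.

1. Enrich CD34+ cells magnetically and sort CD3-negative CD19-negative CD34+ c-KIT+ progenitors, budgeting for 20,000 to 45,000. Freeze the negative fraction for autologous memory CD8 T cells, and spare progenitors for repeats.
2. Skip pre-expansion, since non-mobilized progenitors can stall in cytokines alone and grow poorly on OP9-only stroma. Plate 1,000 per round-bottom 96-well on 2,250 MSCs (16 Gy) and 750 OP9-hDLL1 (30 Gy), irradiated and seeded a day earlier.
3. Culture for 14 to 21 days in IMDM with 10% FBS, 50 µM β-mercaptoethanol, FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL), replacing half weekly.
4. Sort live human CD45+ HLA-DR+ CD141+ CLEC9A+ CD14-negative cells, confirming XCR1 on an aliquot, as only some express it.

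Reaching 300,000 is plausible, but donors vary widely and the MSC benefit may not hold in every lab. Pilot two or three donors against OP9/OP9-hDLL1, with and without pre-expansion, scale from your sorted yield and recall the best. Screen first for CMV or influenza responses, and include a minimal peptide control to separate antigen processing from T cell responsiveness.

If mouse feeders are unacceptable, try feeder-free differentiation with FLT3L, SCF, GM-CSF and IL-4, accepting much lower yields. Directly sorted cDC1s are best for confirming key findings at about 5,000 per well. Monocyte-derived DCs are a useful comparator, but they are not cDC1s.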